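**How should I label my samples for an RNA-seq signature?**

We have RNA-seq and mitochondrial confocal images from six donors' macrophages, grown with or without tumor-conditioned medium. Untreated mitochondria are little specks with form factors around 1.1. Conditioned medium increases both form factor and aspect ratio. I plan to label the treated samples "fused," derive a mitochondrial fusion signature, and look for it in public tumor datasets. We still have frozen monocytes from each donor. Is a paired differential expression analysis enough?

**Best answer**

Pairing by donor is sensible, but establish the label first. Your "fused" samples could contain fragmented mitochondria, and that error would carry into every dataset you score.

Form factor is perimeter²/(4π × area), with a geometric minimum of 1. Your specks are nearly there already, so almost any distortion raises it. An ideal rod with a length three times its width scores about 1.5, while two equal touching circles, resembling a dividing mitochondrion, score 2. Confocal resolution of roughly 200–250 nm can hide the neck between them. Aspect ratio rises for both shapes, so it cannot decide between them.

I would proceed as follows.

1. Confirm that each donor's controls are punctate. For now, call the treated mitochondria "less circular."
2. Find the highest-scoring objects in the raw images and see whether they are smooth tubules, buds, dumbbells or clumps.
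3. Obtain an independent size measurement, which is the deciding step. Repeat the cultures and fix them for confocal and transmission electron microscopy at the time point used for RNA collection. Measure maximum Feret diameter, the greatest edge-to-edge distance, for an initial 100–150 profiles per condition across donors. Examine entire distributions as well as donor means, because sectioning angle affects apparent size.
4. Combine size with shape. Smaller profiles alongside your higher scores favor fragmentation. Longer profiles with unbroken tubules favor elongation.
5. Check the biology. Depolarization, mitochondria inside autophagic vacuoles, greater autophagic flux and lower mitochondrial DNA copy number would make fragmentation linked to mitophagy more plausible.
6. Label the samples "consistent with fragmentation" or "consistent with elongation," then run the paired analysis. Describe the signature as a response to conditioned medium associated with that morphology.

The evidence that budding explains such increases in real cells is limited and indirect, so do not simply reverse your label. Live imaging would let you check for budding, and you would need it for any claim about fission or fusion rates.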